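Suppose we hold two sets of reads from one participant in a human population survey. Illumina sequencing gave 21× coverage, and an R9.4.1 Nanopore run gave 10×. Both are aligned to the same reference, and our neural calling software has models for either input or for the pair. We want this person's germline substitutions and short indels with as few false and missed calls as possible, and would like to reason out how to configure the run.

At a heterozygous site, each allele receives about ten accurate Illumina reads, usually enough to settle the genotype. It receives about five Nanopore reads, which often misjudge homopolymer and tandem repeat lengths. A wrong indel allele can therefore rival the true one, and training on this coverage does not guarantee that the caller will disregard it.

Let E count the errors of the better single platform, here Illumina. Adding Nanopore repairs G errors and introduces L, leaving E − G + L. Since 1 − F1 is nearly proportional to the error count,

R = (1 − joint F1)/(1 − baseline F1) ≈ 1 + (L − G)/E.

Repairs cluster in the small, poorly mappable fraction of the genome, whereas damage occurs in short repeats throughout it. With E already small, expect R near two, so call Illumina alone. Below about 15× Illumina, there is much more to repair and combining wins. Raising Nanopore to about 20× should give this participant an overall gain, though not for indels.

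These boundaries are approximate and reports conflict. Measure R separately for SNPs and indels on a depth-matched truth sample withheld from training, and combine only if R < 1 for the variants you need.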